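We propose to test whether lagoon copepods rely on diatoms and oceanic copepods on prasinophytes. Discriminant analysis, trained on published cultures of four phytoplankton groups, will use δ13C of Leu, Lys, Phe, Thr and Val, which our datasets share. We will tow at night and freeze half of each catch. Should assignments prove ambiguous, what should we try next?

Review: The classifier is borrowed, but its inputs are set by what the datasets have in common. Published separation belongs to the variables that produced it, and two classes may differ usefully in only one. Here the variable left behind is isoleucine, so ambiguous assignments could be mistaken for mixed feeding, and further tows would not resolve them.

Cultured diatoms and prasinophytes overlap on your five amino acids, whereas all four groups still separate if Lys is omitted instead. This rests on one library, so check it first. Fit the cultures with and without Ile, subtracting each sample's mean over the panel in use, and compare cross-validated errors for that pair. If they merge, measure all six amino acids in the frozen halves. Failing that, report the two groups as one pooled source.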